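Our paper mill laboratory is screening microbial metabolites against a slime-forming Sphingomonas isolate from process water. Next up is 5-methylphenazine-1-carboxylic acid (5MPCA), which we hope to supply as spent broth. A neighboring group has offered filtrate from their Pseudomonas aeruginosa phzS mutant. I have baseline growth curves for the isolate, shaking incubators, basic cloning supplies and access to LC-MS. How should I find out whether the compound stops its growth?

Make your filtrate in Escherichia coli K-12 expressing phzA-G, phzM and a late-frameshifted phzS. Although the offered mutant ought to accumulate 5MPCA on paper, its broth can be nearly devoid of it, for reasons that remain unclear. You could miss real activity or measure an unrelated inhibitor. The evidence covers few conditions and varies among laboratories, so include the offered sample in step 5.

1. Express the genes constitutively from a low- to medium-copy plasmid, placing the phzS frameshift at nucleotide 998. Do not simply drop phzS, as that design is untested. Sequence the plasmid and transform a fresh host.
2. Build three matching controls, carrying empty vector, phzA-G alone and the unbroken pathway.
3. Grow all four overnight in LB with shaking at 30 °C. Production drops without selection, so keep the antibiotic provided your isolate tolerates it, and equalize carryover.
4. Pellet the cells at 7,000 × g for five minutes, then put the liquid through a 0.22 µm filter.
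5. Combine an aliquot with an equal volume of methanol for positive-mode LC-MS. Search within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. Your three controls should lack 5MPCA. Redness and absorbance at 500 nm cannot replace this step, because other compounds contribute to both.
6. Right before the assay, add dithiothreitol to 5 mM in every filtrate, since the reduced preparation is more potent. As your isolate is a new target, titrate the dithiothreitol and test it by itself.
7. Set up twofold dilutions beginning with neat filtrate, as you may need at least half strength. Aerate well, because activity is lost without oxygen. Compare each culture with controls at the same dilution to allow for depleted nutrients.

Report any effect as that of a mixture containing 5MPCA and its spontaneous red derivatives, known as pyorubin.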